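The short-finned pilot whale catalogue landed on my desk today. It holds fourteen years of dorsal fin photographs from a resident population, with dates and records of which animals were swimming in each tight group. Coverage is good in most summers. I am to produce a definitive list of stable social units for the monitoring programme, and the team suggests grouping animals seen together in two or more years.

The natural first move is to pool everything and join every qualifying pair. But such a link can never be lost. Two units that slowly took up with each other would appear to have been one all along, with so many cross-links that removing a single animal would reveal nothing.

I need the history of each candidate unit. For every well-covered summer, I will score pairs as 2x/(a+b), with x the days together and a and b the days each was photographed. I will partition that network by eigenvector-based modularity, look closely at values over roughly 0.3, and count the days the resulting subsets spent together and apart.

Subsets that start apart and become almost inseparable will keep their own names, with the merger dated. Those that come and go will be labelled modules of one unit. Ambiguous cases get both listings.

This reasoning rests on very few sperm whale cases, so my yearly tables must show whether it applies here. A thinly sampled summer without visible divisions cannot establish cohesion.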